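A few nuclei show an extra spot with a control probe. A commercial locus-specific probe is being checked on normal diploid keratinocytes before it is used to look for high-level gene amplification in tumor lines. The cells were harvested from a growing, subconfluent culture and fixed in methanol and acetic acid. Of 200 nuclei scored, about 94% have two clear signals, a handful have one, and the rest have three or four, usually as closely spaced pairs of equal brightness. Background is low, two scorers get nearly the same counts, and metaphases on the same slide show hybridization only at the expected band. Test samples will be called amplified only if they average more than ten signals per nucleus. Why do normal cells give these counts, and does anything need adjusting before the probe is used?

These are normal counts for growing diploid cells, and nothing needs adjusting. The extra spots are mostly replicated loci in S or G2 cells, where the sister chromatids have separated enough to be seen individually.

- Three signals appear when one allele has resolved into a doublet, and four when both have. Close spacing and equal brightness are typical of this.
- One signal usually means that two spots overlap or one target failed to hybridize.
- An occasional nucleus with four well-separated signals may be tetraploid, which is unremarkable in cultured keratinocytes.

The metaphases show that the probe is specific, and the low background and agreement between scorers show that it reads reliably. Your normal cells average about two signals per nucleus, so this variation cannot approach a cutoff of more than ten.

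Go ahead with the tumor lines using the same protocol. Follow the usual convention of counting two equal spots no more than one signal width apart as one, and keep these keratinocytes as the normal control in each run. Highly amplified lines may show clusters too dense to count, so agree beforehand how both scorers will record them.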